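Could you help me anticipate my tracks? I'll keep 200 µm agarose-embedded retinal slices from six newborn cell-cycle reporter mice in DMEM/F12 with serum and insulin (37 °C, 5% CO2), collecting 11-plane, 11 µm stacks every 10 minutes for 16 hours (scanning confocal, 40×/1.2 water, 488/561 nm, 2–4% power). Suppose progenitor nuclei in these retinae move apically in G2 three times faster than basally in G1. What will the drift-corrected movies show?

What we physically record is the position of fluorescent nuclei, with colour indicating cycle phase. Assuming a Fucci-type reporter, green covers S as well as G2, and red includes postmitotic cells as well as G1. Pooling by colour would dilute the speeds with nearly stationary nuclei, so we identify G2 runs by the mitosis that follows and G1 runs by the division that precedes them.

Could tissue movement imitate migration? Drift or swelling moves neighbours together, so without real migration, correction would leave mostly jitter. It wouldn't produce opposing, phase-linked runs.

Could we miss the runs? At roughly tens of micrometres per hour, a nucleus moves a few micrometres per frame, which is trackable. Some will leave our thin stack, but in well-oriented slices they travel mainly within the imaging plane, so we mostly lose track length.

We should therefore see green nuclei making brisk apical runs and dividing at the apical surface, then daughters returning basally at about a third of that speed, often dim before red accumulates. Many other nuclei will barely move. Sixteen hours is shorter than a typical cycle at this age, so the roughly threefold difference will emerge from partial tracks across many cells.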